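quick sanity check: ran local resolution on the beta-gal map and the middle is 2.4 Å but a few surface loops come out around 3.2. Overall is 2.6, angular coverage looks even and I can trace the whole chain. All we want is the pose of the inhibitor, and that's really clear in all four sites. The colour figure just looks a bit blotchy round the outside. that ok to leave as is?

Yes, leave it as is. A 2.4 Å core with surface loops around 3.2 Å is entirely normal for a 2.6 Å map. Those loops are more mobile, and small alignment errors have more effect far from the centre. Local resolution estimates are also noisier at the boundary with solvent, which adds to the blotchiness. With even angular coverage, a traceable chain and clear inhibitor density, you have what you need, and more processing is unlikely to change the pose.

For the figure, colour the locally filtered map, which will make the loops look less ragged than they do with global sharpening. A scale of about 2.2 to 3.4 Å with a labelled key will cover your range without exaggerating small differences. Put a cutaway through the active sites beside the surface view, because the outside alone shows only the worst part of the map. That panel can go in the supplement with the FSC curve and the orientation plot.

The figure readers will care about most is a close-up of the inhibitor in its density, with the neighbouring side chains shown at the same contour level. State that level and quote the local resolution at the pocket alongside the overall value. Use a conventionally sharpened map for this panel, as machine learning enhancement can distort ligand density. If you refined with D2 symmetry, say so in the legend, since the four sites are then copies of one averaged site and showing one is enough.

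From here, finish the model refinement with proper ligand restraints and let the B factors rise in the weaker loops. Report a ligand fit measure such as the Q-score or real-space correlation, and deposit both half maps and the mask with the main map and model.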